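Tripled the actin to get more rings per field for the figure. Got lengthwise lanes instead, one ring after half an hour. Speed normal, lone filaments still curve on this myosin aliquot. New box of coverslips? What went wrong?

It's almost certainly the extra actin. Rings form best at moderate density, near the onset of collective motion, and adding more makes them later and rarer well before the surface is full. Loading flow aligns the filaments lengthwise, and crowding seems to stabilise those lanes so that filaments can't curve out and close into rings. Normal speed and curving lone filaments say the motor and surface are working, so the coverslips are an unlikely culprit.

Go back to your original concentration. To settle it in one session, run 0.5x, 1x and 3x actin side by side on a new coverslip, with the same myosin, actin stock and incubation times. Add a 1x chamber on old glass if you have any left. Rings at 1x on the new glass clear the box, and the 0.5x chamber tells you whether you were already past the best density. Roughly 15 filaments/µm² (labelled count divided by area and labelled fraction) is a starting target, though it may shift with motor and filament length. Count at matched times, say 15, 30 and 60 minutes, but expect waiting to recover only some rings at 3x.

If you still get lanes at 1x, look at loading and filament length. Bind the actin without ATP and wash before starting, since filaments left in solution probably sustain lanes too. Pipette slowly, avoid hard wicking after the actin goes in, and seal both ends to stop evaporation driving flow. A more concentrated or less pipetted stock may also contain longer filaments, which align more readily, so compare lengths with a good earlier movie and shear with a few passes through a tip if needed. Blame the coverslips only if old glass gives rings and new glass doesn't, in which case clean and coat a fresh batch and retitrate the myosin.

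For the figure, use whichever density gives the cleanest rings, tile a larger area, and show an overview with an enlarged example and a count of rings per unit area. A time projection over about one revolution makes them stand out. Keep today's movies too, because a reproducible switch from rings to lanes with density could earn its own panel.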